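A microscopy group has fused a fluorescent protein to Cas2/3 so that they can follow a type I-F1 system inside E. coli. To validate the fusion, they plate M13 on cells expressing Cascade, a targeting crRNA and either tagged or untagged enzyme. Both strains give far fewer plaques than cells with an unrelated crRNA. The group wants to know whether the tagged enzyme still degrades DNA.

Do these plaques validate the fusion?

No. Cascade can hold back M13 unaided, so a tag that ruins Cas2/3 could leave protection unchanged.

What should the group measure?

They should transform each strain separately with a multicopy plasmid containing the protospacer and PAM and with a non-target plasmid. Interference equals non-target colonies per microgram divided by target colonies per microgram.

Which comparison decides the matter?

Both strains must be compared with cells expressing only Cascade and the targeting crRNA, which already interfere partially. Only a reproducible excess over that level belongs to Cas2/3.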